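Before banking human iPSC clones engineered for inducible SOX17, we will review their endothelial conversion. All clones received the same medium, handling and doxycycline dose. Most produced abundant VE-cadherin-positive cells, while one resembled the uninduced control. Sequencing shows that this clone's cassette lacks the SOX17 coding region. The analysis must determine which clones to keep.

We will exclude the negative clone without further culture tests. Low conversion calls for trying day 2 replating and other base media when a factor is expressed but conditions may be limiting its effect. This clone has no SOX17 transgene to induce, so neither change could restore its activity.

The remaining clones will undergo routine review. We will compare VE-cadherin, CD34 and CD31 individually with uninduced controls, calculate converted cells per starting cell, and bank clones with intact cassettes and reproducible conversion.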